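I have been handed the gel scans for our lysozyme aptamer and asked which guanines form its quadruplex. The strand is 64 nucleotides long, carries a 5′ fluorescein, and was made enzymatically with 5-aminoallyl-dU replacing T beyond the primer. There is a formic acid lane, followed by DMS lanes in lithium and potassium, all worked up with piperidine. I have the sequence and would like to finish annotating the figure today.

Before numbering anything, I need to account for aminoallyl-dU (X), because it cleaves in both reactions where thymine would leave a gap. I will therefore match the ladder to A+G+X and the DMS lanes to G+X. Otherwise, each X I passed going upward would push my labels one purine or guanine too far toward the 3′ end. I will separate G from X using the sequence and score protection only at G. This behaviour is thinly documented, so if the pattern is ambiguous I will probe a thymine version, which should lack those bands.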